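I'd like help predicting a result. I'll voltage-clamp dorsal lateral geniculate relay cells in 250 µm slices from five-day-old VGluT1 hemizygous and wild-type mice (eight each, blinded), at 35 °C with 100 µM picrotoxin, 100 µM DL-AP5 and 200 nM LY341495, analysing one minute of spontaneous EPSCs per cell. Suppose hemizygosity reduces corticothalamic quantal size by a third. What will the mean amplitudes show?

Spontaneous EPSC recordings pool events from every active glutamatergic synapse on a cell. Relay cells receive retinal terminals, which use VGluT2, and cortical terminals, which use VGluT1. Your blockers isolate AMPA receptor currents but do not distinguish these sources, so the effect on the mean depends on the cortical share of events.

At five days that share is very small. Retinal synapses are already functional, whereas cortical axons are only beginning to enter the geniculate and innervate it mainly during the second postnatal week. The few early cortical synapses also have low release probability.

The mean amplitudes will therefore probably be indistinguishable between genotypes, even with the reduction you propose. As a rough illustration, if 5% of events were cortical and similar in size to retinal ones, shrinking them by a third would lower the overall mean by under 2%. That is about 0.3 pA on a 15 pA mean, well below what eight mice per group could resolve. Some of the smaller events would also drop below your detection threshold, further hiding the change.

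A null result would thus say little about corticothalamic quantal size. To measure that, use older animals, around two to three weeks or later, and stimulate the corticothalamic pathway selectively with strontium replacing calcium. The asynchronous quantal events after each stimulus will be predominantly cortical, and their amplitudes should reveal a reduction approaching one third.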